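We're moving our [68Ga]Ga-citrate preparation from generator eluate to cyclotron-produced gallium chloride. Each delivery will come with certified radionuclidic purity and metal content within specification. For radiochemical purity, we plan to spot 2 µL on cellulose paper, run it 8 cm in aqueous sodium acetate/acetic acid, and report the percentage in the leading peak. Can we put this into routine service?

Most people would ask about target metals and other gallium isotopes, but your certificates cover those.

I'm more interested in your treating one peak as one compound. A measurement lumps together whatever it cannot resolve, usually to the benefit of the intended product. Antibody Fab preparations can look pure on a gel while containing inactive heavy-chain dimers, simply because the two are the same size.

Your equivalent would be unlabelled gallium reaching the leading peak. With generator material on paper in aqueous acetate, free gallium can produce a peak near Rf 0.95, beneath the citrate, as well as one near 0.2. Purity then reads high. Results conflict between labs, and for cyclotron material this is a suspicion to test.

Before starting, run the incoming chloride alone on paper and on iTLC-SG, with product on separate strips. Use 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid per 100 mL water. Write iTLC-SG into the procedure once you've confirmed that it holds the chloride near 0.1 and carries only product to 0.9. Include a second iTLC-SG strip in acid-citrate-dextrose solution A, whose origin counts give the colloid fraction.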